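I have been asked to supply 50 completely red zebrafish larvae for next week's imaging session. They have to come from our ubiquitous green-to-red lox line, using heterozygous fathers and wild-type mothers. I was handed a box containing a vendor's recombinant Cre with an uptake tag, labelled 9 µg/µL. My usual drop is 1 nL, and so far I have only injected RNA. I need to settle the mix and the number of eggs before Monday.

Could a cross do this for me? A ubiquitous Cre mother would convert even the offspring that don't inherit her driver, but we don't keep one. So I'll be injecting the TAT-Cre protein into zygotes.

My instinct says 75 pg, but that is an RNA habit. Each transcript makes enzyme again and again, and this tube gives me a single helping. That is presumably why such small amounts of protein leave the fish green. I need about 1 ng. I mustn't shave it to be gentle, either, as 0.5 ng would leave me mostly mosaics. If my drop size is doubtful, I'd rather land near 2 ng. Going to 10 ng would leave only about half the embryos healthy, and I don't need that trade.

For the mix, 1 ng ÷ 1 nL is 1 µg/µL. I'll add 1 µL of stock to 8 µL of ultrapure water on Monday morning and keep it on ice.

For numbers, about three quarters should be healthy and most of those fully red, so around two thirds overall. Dividing 50 by that gives 75 carriers. I'll allow 100, and since only half the eggs carry the transgene, I'll inject 200. I also need extra eggs for mock-injected and untouched dishes.

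I have to hit the cell at the one-cell stage. The tag won't rescue a drop left under the chorion.

Friday is day four, when I'll check both channels against the controls. Red alone proves little, because mosaics have it too. I'm looking for uniform red with the green gone. Healthy but patchy fish mean doubling next time, and clearly more death or malformation than in the controls means cutting back.

The 1 ng figure comes from just one lot and one reporter, and the onset of toxicity isn't pinned down. If eggs are plentiful, I'll run 0.5, 1, 2 and 5 ng side by side and note which yields most.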